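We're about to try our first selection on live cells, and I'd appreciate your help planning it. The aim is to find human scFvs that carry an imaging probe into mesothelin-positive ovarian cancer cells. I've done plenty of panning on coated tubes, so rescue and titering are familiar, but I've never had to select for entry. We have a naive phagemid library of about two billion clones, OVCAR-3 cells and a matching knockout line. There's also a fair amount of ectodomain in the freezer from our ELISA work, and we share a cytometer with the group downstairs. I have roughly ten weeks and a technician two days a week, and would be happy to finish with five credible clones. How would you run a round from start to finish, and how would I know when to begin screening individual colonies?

I'd pan once on your ectodomain (10 µg/ml), then do two or three internalisation rounds, since pre-enrichment reduces background on cells. First confirm surface mesothelin by flow.

1. Block about 1e12 phage (1e11 in later rounds) in medium with 2% BSA. Deplete twice on 1e7 knockout cells, for an hour each at 4°C.
2. Wash about 5e6 adherent OVCAR-3 cells to remove shed mesothelin, then bind the depleted phage for an hour at 4°C.
3. Wash five to ten times, then add medium at 37°C for 15 minutes to allow entry.
4. Chill and strip three times for five minutes with 100 mM glycine, 150 mM NaCl, pH 2.5. Neutralise, trypsinise and wash.
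5. Lyse in 100 mM triethylamine for up to ten minutes, neutralise with Tris, infect TG1 and rescue.

Acid can leave surface phage behind or damage cells, so check morphology and confirm that cells kept at 4°C strip to near background. If either check fails, try repeated washes with excess ectodomain, which stops released phage rebinding. This may miss scFvs that dissociate slowly, so repeat the cold control before relying on it.

Run knockout cells in parallel and test each polyclonal pool by flow. Start screening when OVCAR-3 recovery is roughly tenfold higher and staining is clearly selective, usually after two cell rounds. Further rounds cost diversity. If enrichment stalls, restart directly on cells, since coated protein can favour non-native epitopes.

Aim to screen 192 colonies by week five, using ELISA first to save cytometer time, then flow on both lines and sequencing. Keep the last three weeks for testing soluble scFvs with a pH-sensitive dye and your probe, because entry on phage doesn't guarantee entry as a monomer.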